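In cultured B16-F10 mouse melanoma cells, placing mouse 4-1BBL after single-chain IL-12 and a T2A peptide nearly abolishes 4-1BBL surface staining while IL-12 is still secreted well. T2A is a 2A peptide, which yields two proteins from one reading frame and leaves about twenty residues on the first. The immune ligand 4-1BBL is a type II membrane protein, with its receptor-binding C-terminus outside the cell. Putting it last to keep that end native therefore backfires, and measuring only the secreted cytokine misses the failure.

The cause is unknown. The upstream signal peptide may disrupt the ligand's membrane insertion, or the fault may lie in this particular construct's junction.

For this pair, put the ligand first. Keep its membrane anchor, add no signal peptide, and remove its stop codon. Follow it with T2A, then IL-12 with its leading signal peptide and the final stop codon.

This order restores the share of ligand-positive cells to about the level given by separate plasmids, and IL-12 is still secreted. However, it induces about sixfold less interferon-gamma than separate plasmids in co-culture with spleen cells. Survival in tumor-bearing mice also given anti-PD1 is nevertheless similar with ligand-first and separate plasmids, though equivalence isn't established. Do not discard the construct on co-culture results alone.

Whether the ligand loss extends to other cells, vectors, 2A peptides, human 4-1BBL or other type II ligands such as OX40L isn't established. In those cases, check any ligand-last construct before relying on it.

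Transfect it beside separate plasmids and a negative control at equal total DNA, for example 600 ng per well seeded with 10,000 cells. At 48 hours, stain intact cells for the ligand by flow cytometry and measure the cytokine in the supernatant by ELISA.

1. If both products are within about twofold of separate plasmids, keep the order and test function in an immune-cell co-culture.
2. If only the ligand is lost, put it first and retest expression and function, or use separate plasmids.
3. If both products are low, check transfection before redesigning.

Ligand-last remains right when it already gives good surface staining and function in your intended cells. For a new design that needs both 4-1BBL and IL-12 from one 2A-linked reading frame, put 4-1BBL first and measure both products.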